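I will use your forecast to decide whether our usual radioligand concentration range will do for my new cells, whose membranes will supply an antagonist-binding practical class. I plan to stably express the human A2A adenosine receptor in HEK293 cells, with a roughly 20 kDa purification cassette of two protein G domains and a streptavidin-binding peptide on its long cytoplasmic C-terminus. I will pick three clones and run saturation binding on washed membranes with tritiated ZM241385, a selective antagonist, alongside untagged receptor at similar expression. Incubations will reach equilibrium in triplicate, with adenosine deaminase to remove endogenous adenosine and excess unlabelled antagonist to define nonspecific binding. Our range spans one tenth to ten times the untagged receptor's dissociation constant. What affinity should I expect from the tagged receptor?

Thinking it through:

ZM241385 binds in a pocket formed by the transmembrane helices and extracellular loops, while the cassette hangs on the other side of the membrane, at the end of a flexible tail of roughly 120 residues. That tail can be largely removed without losing high-affinity antagonist binding, so I see little scope for direct interference.

Could the cassette change which conformations the receptor visits? It might crowd the cytoplasmic face and weaken coupling to Gs. Protein G is a bacterial antibody-binding protein, so it will not itself act as a signalling partner. Altered coupling would matter for an agonist, but ZM241385 does not need a coupled receptor to bind tightly. Adenosine generated by the membranes during incubation could compete and raise the apparent dissociation constant, but the deaminase keeps removing it.

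What happens to the fusion as the cells grow and the membranes are prepared? Some tails may be clipped, and some receptors may be held in the endoplasmic reticulum. Clipping leaves the pocket intact. Folded internal receptors should still bind in broken membranes, while misfolded ones simply contribute no specific binding. These processes would change the number of sites rather than their affinity, and three clones will expose an odd one.

Might the receptors soak up enough ligand to distort the curve? That depends on site concentration in the tube, and with similar expression and affinity, the tag adds no depletion beyond that of the usual assay. How much room does the range leave? Occupancy is concentration divided by the sum of concentration and dissociation constant, so it currently covers about 9 to 91 percent. Even a twofold loss of affinity would give about 5 to 83 percent, which still supports a good fit.

I expect essentially the same affinity as the untagged receptor, with a dissociation constant around one nanomolar and probably within twofold of your parallel control. I am quite confident of this, so go ahead with your usual concentration range.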